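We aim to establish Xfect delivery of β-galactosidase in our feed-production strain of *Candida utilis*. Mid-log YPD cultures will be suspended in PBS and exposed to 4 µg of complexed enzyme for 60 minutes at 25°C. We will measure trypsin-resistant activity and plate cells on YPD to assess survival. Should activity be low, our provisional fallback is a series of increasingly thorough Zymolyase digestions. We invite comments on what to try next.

Many readers will wonder whether the incubation is too short or too cool, but an hour at 25°C lies comfortably within the working range. I am more concerned that the entire fallback rests on one unverified diagnosis, namely that an outer layer is sieving out the cargo. A plan of that kind tends to perpetuate itself, because each failure suggests that still more of the layer must go, while the ordinary conditions of the experiment never get varied.

Here you would digest more and more wall, recover fewer colonies, and possibly report that the strain both loads poorly and tolerates delivery badly. The suspension buffer would have gone unexamined throughout.

Surprising as it is for a 465 kDa tetramer, Xfect delivers β-galactosidase to intact *C. utilis* and *Saccharomyces cerevisiae* roughly as well as to their spheroplasts. How it does so is an open question. Your strain may differ, and wall removal might bring a small benefit, but there is no reason to expect a rescue.

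Please replace the digestion series with a comparison on intact cells. Harvest at early log phase, below OD600 1, and at mid-log. Suspend each harvest at about 4 × 10⁷ cells per mL in either PBS or 10 mM MES, pH 6.0, without added salt. Include enzyme-only controls lacking Xfect, and measure free enzyme in each buffer to distinguish activity from uptake. In this species, early-log cells in MES yield about two and a half times the standard PBS activity. If your strain agrees, make that your main procedure.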